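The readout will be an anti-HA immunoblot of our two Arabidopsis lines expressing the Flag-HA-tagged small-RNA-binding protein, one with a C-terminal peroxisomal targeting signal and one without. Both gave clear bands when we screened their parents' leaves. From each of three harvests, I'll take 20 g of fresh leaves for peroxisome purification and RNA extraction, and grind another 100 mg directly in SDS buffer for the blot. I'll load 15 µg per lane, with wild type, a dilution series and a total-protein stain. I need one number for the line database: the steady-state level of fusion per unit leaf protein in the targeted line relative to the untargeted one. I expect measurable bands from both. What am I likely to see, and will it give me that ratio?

The targeting signal is the first thing that could affect detection as well as location. A C-terminal peroxisomal signal is not normally cleaved on import, and HA is a short linear epitope read after denaturation, so both fusions should be recognised similarly. Import may change the protein's stability, but that is part of the steady-state difference you want to record.

Sequestration in an organelle could bias recovery, particularly if peroxisomes broke or were lost during purification. Your blot sample bypasses that step, however. Grinding directly in SDS dissolves the peroxisomal membrane, releases bound RNA and rapidly inactivates most proteases, so both lines are sampled on the same footing.

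The protein's binding of small RNAs could also influence silencing of its own transgene, and targeting might alter that effect. Insertion site, zygosity and silencing between generations could likewise shift expression. These would complicate a claim that targeting caused the difference, but your database entry only describes the lines as grown, and such effects belong in that number. The parents' clear bands make detectable signal a reasonable expectation, without guaranteeing the same strength in their progeny.

On the blot itself, wild type will expose cross-reacting bands, the dilution series will show whether both signals fall in a usable range, and the total-protein stain supplies the denominator you asked for. An abundant leaf protein such as Rubisco could dampen a comigrating band, but your fusions are almost the same size and sit in the same background, so they should be affected about equally. The three harvests will capture variation between samples.

You are likely to see a band near the predicted size in each transgenic line and no matching band in wild type, although which line will be stronger cannot be predicted. Go ahead as planned. Read each signal against the dilution series, normalise it to total protein, and calculate the targeted-to-untargeted ratio within each harvest. The geometric mean of those three ratios, with its spread, is the number for your database.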